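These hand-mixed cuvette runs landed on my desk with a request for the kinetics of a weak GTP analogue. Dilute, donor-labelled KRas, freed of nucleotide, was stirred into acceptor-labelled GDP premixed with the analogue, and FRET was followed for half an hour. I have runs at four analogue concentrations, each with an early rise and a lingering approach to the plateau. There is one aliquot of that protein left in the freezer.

A rushed fit could overstate the analogue's on-rate by treating every late-binding molecule as previously occupied. Empty KRas can lag unaided, apparently because 20–30% starts out unable to bind.

I can't assume our labelled protein does, so that last aliquot goes into a half-hour run without analogue. I'll compare it with numerically integrated one-step binding. Any reproducible extra climb means adding a pre-equilibrated non-binding ⇌ competent step to the two ligand reactions; otherwise I'll omit it. One set of constants must then explain all five runs in a simultaneous fit.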